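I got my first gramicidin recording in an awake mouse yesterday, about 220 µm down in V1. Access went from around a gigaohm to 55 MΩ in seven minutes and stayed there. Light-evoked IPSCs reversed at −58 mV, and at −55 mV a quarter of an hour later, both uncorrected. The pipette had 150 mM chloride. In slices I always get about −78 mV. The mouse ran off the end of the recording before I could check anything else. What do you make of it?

That looks like a real perforated recording, and I'd provisionally believe the value. With 150 mM chloride in the pipette, a rupture would have driven the reversal towards 0 mV within minutes. Yours moved only 3 mV in fifteen minutes, with steady access. Seven minutes is normal in vivo, where fresh, concentrated gramicidin usually perforates within about ten minutes if it's going to work.

A reversal positive to your slice value also makes sense, because ongoing synaptic activity in awake cortex loads neurons with chloride. Running could contribute to the small shift, though so could electrode drift.

The main uncertainty is series resistance. At 55 MΩ, every 100 pA costs 5.5 mV, so correct each step offline using the total current, including holding current. Then find where the baseline and evoked current-voltage curves cross. The junction potential with KCl is only a few millivolts. If the light was a visual stimulus, overlapping excitation will also bias the reversal positive, whereas optogenetic activation of interneurons is cleaner, especially measured early in the response.

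Next time, keep the same recipe, measure access with every run, and log locomotion. Finish by deliberately breaking in and watching the reversal jump towards 0 mV, doing so early if the mouse gets restless. If the difference holds over several cells, local NBQX will test whether network activity drives it. Meanwhile, keep this cell, since missing the final check doesn't disqualify it.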